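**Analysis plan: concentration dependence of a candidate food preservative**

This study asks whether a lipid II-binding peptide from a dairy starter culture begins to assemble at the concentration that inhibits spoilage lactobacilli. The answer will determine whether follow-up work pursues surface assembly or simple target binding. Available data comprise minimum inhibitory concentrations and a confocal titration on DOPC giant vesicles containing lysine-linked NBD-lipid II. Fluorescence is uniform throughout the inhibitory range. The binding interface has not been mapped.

**Probe validity comes first.** No assembly threshold will be inferred from the existing titration. A lysine dye can suppress clustering by peptides that engage the stem, so uniform fluorescence could wrongly steer the project towards simple binding.

**The titration will be repeated.** NBD-alkyne will be clicked onto omega-azido lipid II, placing the dye at the tail's far end. Vesicles will contain about 0.4 mol% probe. Onset will be the lowest peptide concentration reproducibly giving patches absent from untreated controls. The comparison with growth inhibition will use 1:1 DOPC/DOPG, with and without 1 mM calcium.

**Native lipid II will settle disagreements.** Label effects are not well characterised, and either position might interfere. Atomic force microscopy will cover the same peptide range on bilayers containing either 1 mol% native lipid II or none. Negative imaging will also prompt binding comparisons between labelled and native lipid, although these cannot validate assembly.

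**The decision follows confirmation.** Assembly will be pursued if it begins near the inhibitory concentration without dye. That agreement will not be reported as proof of a killing mechanism.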